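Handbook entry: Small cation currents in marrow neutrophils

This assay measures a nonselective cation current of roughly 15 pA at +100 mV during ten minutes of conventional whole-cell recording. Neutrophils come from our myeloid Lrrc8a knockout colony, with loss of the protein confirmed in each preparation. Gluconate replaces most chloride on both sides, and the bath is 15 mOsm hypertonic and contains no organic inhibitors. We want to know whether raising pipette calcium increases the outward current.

Use these solutions as planned. In ordinary neutrophils they could be misleading, because dialysis activates an anion current even without swelling, and gluconate carries enough of it to inflate a small outward signal. Such cells need a blocker such as NPPB, or perforated patch. That anion current depends on LRRC8A, however, and these cells lack the protein. A blocker would add possible effects on cation channels, while perforated patch would prevent you from setting internal calcium.

1. Prepare low-calcium and high-calcium pipette solutions with matching pH and osmolality, so that a difference between groups can be assigned to calcium.
2. Keep both near 150 mM ionic strength to approximate the cytosol. Calculate I = ½Σcz², where c is each ion's concentration and z is its charge.
3. Set bath calcium by its free concentration. Gluconate binds calcium, so the total must be higher than in a chloride bath.
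4. If proton current overlaps your signal, add 100 µM free Zn²⁺, again allowing for binding. The deletion does not remove proton channels. Check that your cation current tolerates zinc.
5. Correct the liquid junction potential, since it offsets every command voltage.
6. Break in, note capacitance and access resistance, and apply ramps from −100 to +100 mV for ten minutes. Starting immediately gives you a baseline before calcium equilibrates.
7. Alternate the two pipette solutions within each preparation, so that cell age does not favor either group. Reject cells with deteriorating seals, because even modest leak rivals a 15 pA signal.
8. Subtract each cell's baseline, divide by capacitance and compare groups at the same time after break-in. This accounts for cell size and duration of dialysis.

Report a reproducible difference as the effect of pipette calcium, and state the genotype alongside it.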